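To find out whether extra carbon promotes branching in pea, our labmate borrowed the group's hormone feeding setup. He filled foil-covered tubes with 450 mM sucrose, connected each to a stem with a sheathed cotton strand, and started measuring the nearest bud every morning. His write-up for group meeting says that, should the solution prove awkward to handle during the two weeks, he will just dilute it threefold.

Dilution would abandon the dose he meant to test. The part to replace is the cotton, where sugar at 300 mM and upward can crystallize despite sheathing, cutting delivery by an unknown amount. He should sever the adjacent leaf's rachis, its central stalk, beyond the first two leaflets and dip the attached stump directly into the 450 mM solution without delay. It must stay immersed and lose another 0.5 cm after one week to refresh uptake. Since this technique comes from rose, he should first confirm in a few peas that labeled sucrose reaches the stem.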